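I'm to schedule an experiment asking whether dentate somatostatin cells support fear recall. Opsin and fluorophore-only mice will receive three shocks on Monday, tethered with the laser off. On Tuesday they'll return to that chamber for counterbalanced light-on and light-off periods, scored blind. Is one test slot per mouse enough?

Silencing these cells in a fear experiment makes me ask whether the intervention could get built into the memory. For that, it has to be present while the animal learns. Silencing during shocks probably biases which principal cells are recruited, and can leave fear that appears only on renewed silencing. Labs differ on this, so with that design I'd check, booking off-on-off sessions in both novel and training contexts.

But Monday's shocks come without light. Both groups will learn with their interneurons working normally, and no silenced state will be paired with anything. Tuesday's light acts on an ordinarily acquired memory, which is what we want to study.

I'll book one slot per mouse, about 24 hours after its training, interleave the groups, and compare their light-on minus light-off freezing.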